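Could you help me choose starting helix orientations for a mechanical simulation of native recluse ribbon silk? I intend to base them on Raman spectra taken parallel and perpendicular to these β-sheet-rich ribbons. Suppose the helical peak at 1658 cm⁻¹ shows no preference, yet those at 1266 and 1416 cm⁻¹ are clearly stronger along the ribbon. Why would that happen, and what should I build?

That pattern does occur in this silk, and its cause is unsettled. Aligned α- and 3₁-helices might cancel, having nearly equal and opposite calculated amide I anisotropies. Or largely unoriented helices might share the other bands with aligned sheets, turns or side chains.

First compare P = (I∥ − I⊥)/(I∥ + I⊥) for all three peak heights across several ribbons, varying neighboring peak counts and widths. Only three near-zero values would mean no detectable alignment. If the disagreement persists, treat orientation as unresolved, simulate both arrangements, and seek orientation-sensitive NMR or diffraction before choosing.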